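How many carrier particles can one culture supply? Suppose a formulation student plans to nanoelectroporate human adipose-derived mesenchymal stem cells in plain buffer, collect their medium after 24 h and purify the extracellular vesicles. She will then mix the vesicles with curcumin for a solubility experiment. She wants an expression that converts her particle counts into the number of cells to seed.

Start from how vesicles accumulate. If N cells each release r(t) particles per hour, the medium receives N × ∫r(t)dt particles over the collection period. If a fraction f survives incubation and purification, a final stock of concentration C and volume V satisfies

C × V = f × N × ∫r(t)dt.

Had the cells been making an mRNA cargo from a plasmid, a second quantity would matter: the copies per particle at release, L(t). Average loading would be ∫r(t)L(t)dt / ∫r(t)dt. In these cells, vesicle mRNA peaks about 8 h after plasmid nanoelectroporation and then drops quickly while release stays high, so a long collection lowers that average.

Here the cells are pulsed in plain buffer, and the cargo is added after purification. There is no plasmid transcript, so L(t) never enters the calculation, and late particles count toward the supply just as early ones do.

The recovered yield per cell is therefore Y = C × V / N. Harvest at 24 h as planned, calculate Y, and seed P / Y cells to obtain P particles.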